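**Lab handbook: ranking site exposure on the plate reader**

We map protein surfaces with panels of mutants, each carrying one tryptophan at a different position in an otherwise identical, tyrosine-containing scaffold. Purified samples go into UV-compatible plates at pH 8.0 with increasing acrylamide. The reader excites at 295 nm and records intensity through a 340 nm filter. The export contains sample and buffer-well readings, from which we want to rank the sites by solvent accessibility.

1. Run the scaffold without any tryptophan before ranking sites, using the same concentration, pH and gain. Some protein tyrosines ionize near pH 8, and tyrosinate absorbs at 295 nm. Its 340-345 nm emission passes through our filter, and buffer wells cannot correct for it.
2. Compare this control with the dimmest mutant, where background matters most. If it is negligible, analyse the panel normally.
3. If it emits, suspend the ranking. Each initial slope averages the emitters by intensity, so even straight plots can put sites in the wrong order. Subtracting the control is only approximate, because mutations can change the background.
4. Titrate the control's 295 nm absorbance against pH beside free tyrosine. A rise near pH 8 supports tyrosinate, provided you exclude impurities, unfolding and cofactor changes.
5. Remake the affected mutants with 7-azatryptophan, which can be excited selectively. Grow a tryptophan auxotroph, wash it, starve it for about 30 minutes and add the analogue before induction.
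6. Repeat the quenching with 310 nm excitation and 380 nm detection. Check that unlabelled wells stay at background and labelled proteins retain activity and kinetics, so that the signal represents the intended site in functional protein.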